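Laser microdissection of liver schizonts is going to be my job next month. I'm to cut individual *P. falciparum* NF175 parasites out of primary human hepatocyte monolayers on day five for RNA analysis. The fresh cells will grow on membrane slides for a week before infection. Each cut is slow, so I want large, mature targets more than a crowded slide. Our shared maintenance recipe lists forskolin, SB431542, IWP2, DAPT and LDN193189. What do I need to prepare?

First I'll replace the shared recipe with serum-free Williams' E, B27 and 0.5 µM IWP2 alone. Using all five compounds is tempting, since IWP2 is already among them and two of the others also help on their own. But in human hepatocytes grown for about a week before infection, the complete mix is poor at supporting falciparum schizont size and number. Careful cutting won't make up for small targets.

IWP2 by itself gives bigger schizonts with more DNA and more of the maturation marker MSP1. It doesn't clearly give more of them, which suits a job where I can only cut so many. If I needed numbers, I would choose either SB431542 or DAPT instead.

My calendar should show treatment starting the day after plating, with fresh medium every day. On infection day, I'll take it off for three hours while I inoculate in medium containing 10% heat-inactivated human serum. Leaving the slides in ordinary serum medium afterward would cost me the IWP2 benefit, so I'll have B27 medium with IWP2 warmed and put it straight back on.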